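Peroxisomes purified from leaves can contain plenty of delivered RNA but barely a trace of the tagged protein that carried it into these organelles. The tag possibly promotes the carrier's breakdown or export, so the cargo is the better evidence of entry.

Tick larvae attached to a drug-treated mouse can likewise hold steady in number while some finish feeding and fall off, because others attach late or come into view. Gathering the fed larvae reveals the drug's failures. In each case, counting current occupants conceals turnover.

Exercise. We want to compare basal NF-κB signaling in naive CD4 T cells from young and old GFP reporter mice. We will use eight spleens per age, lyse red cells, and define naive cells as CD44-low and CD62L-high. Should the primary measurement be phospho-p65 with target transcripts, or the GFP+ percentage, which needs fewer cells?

Solution. The group is defined by a trait that the measured response can change, and responders that disqualify themselves go uncounted. The naive gate resembles the organelle or the mouse's skin, and activated cells that raise CD44 resemble the departing carrier or larvae. If old cells cross that boundary more readily, GFP will understate their signaling.

That needs checking in T cells. In blood stem cells, the green fraction can fall with age despite stronger basal signaling, possibly through differentiation and missed weak activity.

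Choose phospho-p65 and transcripts, measured in fresh cells. Keep GFP as secondary evidence, recording it in both naive and CD44-high populations. Before interpreting it, verify that a strong stimulus induces it at both ages, and follow sorted positive and negative cells to see which retain naive markers.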